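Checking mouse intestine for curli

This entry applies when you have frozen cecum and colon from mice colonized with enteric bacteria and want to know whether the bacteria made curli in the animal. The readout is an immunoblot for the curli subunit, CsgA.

1. Boil 50 mg of powdered tissue in SDS sample buffer and water-wash the pellet to remove soluble proteins.
2. In a hood, add 500 µL of 90% formic acid to dissociate fibers. Freeze at −80°C for 1 hour and lyophilize for 24 hours in acid-compatible equipment.
3. Repeat step 2 twice, because tissue curli can survive the single treatment used for cultures.
4. Run unboiled in sample buffer, looking for monomer (15–17 kDa) and dimer.
5. Transfer the wells too, since intact fibers stay there. Signal only in wells calls for further rounds.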